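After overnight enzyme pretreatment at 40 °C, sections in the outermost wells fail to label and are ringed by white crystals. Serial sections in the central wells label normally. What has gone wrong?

The outer wells have almost certainly dried out overnight. Edge wells lose water first, and the white rings are buffer salts left as the drops shrank. Drying interrupts digestion and leaves concentrated salt and protein on the sections, which can block antibody access. Normal labeling in the central wells shows that your reagents are working.

Repeat with fresh sections and better humidity control:

1. Use a small airtight box lined with tissue soaked in water, with the slides raised on a level rack. Seal any doubtful lid with Parafilm.
2. Prewarm the box at 40 °C for about 30 minutes before loading. Keep it away from the incubator fan, and avoid a hotplate, which drives water from the warm slide onto the cooler lid.
3. Apply as much enzyme solution as each well holds without merging, typically 30 to 50 µl for an 8 mm well.
4. Put sections in the inner wells where possible and fill the unused ones with buffer. Distribute treatments and controls across comparable positions.
5. Rinse immediately after incubation, three times for five minutes, and keep the sections wet through blocking and labeling.

Before risking more sections, run a slide carrying only buffer overnight in the same setup. The edge drops should be about as large as the central ones in the morning. If they shrink, improve the seal. If they have spread or run off, check that the rack is level and that detergent has not compromised the hydrophobic coating.

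If evaporation persists, immerse the slides in enzyme solution in a sealed slide mailer, or try a two to four hour digestion alongside an overnight control, since that is often enough for thin sections.

Irreplaceable sections are worth soaking in several changes of distilled water until the crystals dissolve, then digesting and labeling again. Treat any recovered signal as qualitative, and do not score a negative in those wells as absence of the epitope.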